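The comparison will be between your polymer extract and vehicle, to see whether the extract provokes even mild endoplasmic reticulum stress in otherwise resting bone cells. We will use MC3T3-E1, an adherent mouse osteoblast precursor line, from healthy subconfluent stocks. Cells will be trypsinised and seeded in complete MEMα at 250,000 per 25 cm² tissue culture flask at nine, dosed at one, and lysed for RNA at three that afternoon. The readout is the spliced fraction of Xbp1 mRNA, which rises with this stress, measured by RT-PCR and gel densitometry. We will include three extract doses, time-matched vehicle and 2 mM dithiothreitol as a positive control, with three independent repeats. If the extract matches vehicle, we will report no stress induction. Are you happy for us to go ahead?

Two hours of exposure is short, so is it enough for this readout? IRE1 splices existing Xbp1 mRNA without needing new transcription, and a direct stress can register within an hour. That suits an acute test, provided the conclusion refers to that exposure. Is crowding a concern? The seeding works out at 10,000 cells per square centimetre, which is comfortably subconfluent, and complete medium makes starvation unlikely.

Will the cells be resting, though? At dosing they will be only four hours past trypsinisation, and at lysis only six. They will have lost surface proteins and matrix contacts, changed temperature and received fresh serum. They should have attached by then, but will still be spreading and replacing membrane and matrix proteins, which pass through the endoplasmic reticulum. Detachment and renewed secretory demand can both engage stress signalling, so basal splicing could be raised or still shifting during the exposure. Healthy stocks do not prevent this.

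Does the time-matched vehicle take care of it? It shares the disturbance, but cannot restore lost sensitivity. Suppose, for illustration, that the extract would lift splicing from 5% to 10% in settled cells. That doubling might be visible on a gel, whereas the same increment on a variable 30% background could easily disappear across three repeats. The responses might not even add, since recently stressed cells can respond differently. Would dithiothreitol expose the problem? Probably not, because 2 mM drives strong splicing that would stand out above either baseline. The positive control could work perfectly while a mild effect went unseen, and you would report that as no induction.

I would change the timing before going ahead. Seed about 48 hours before dosing, lowering the density enough to stay subconfluent, and add treatments without a fresh medium change. Confirm that untreated cells show little splicing at dosing. I cannot be sure replating would mask an effect, but the risk is credible enough that I would not trust a negative from the same-day schedule.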